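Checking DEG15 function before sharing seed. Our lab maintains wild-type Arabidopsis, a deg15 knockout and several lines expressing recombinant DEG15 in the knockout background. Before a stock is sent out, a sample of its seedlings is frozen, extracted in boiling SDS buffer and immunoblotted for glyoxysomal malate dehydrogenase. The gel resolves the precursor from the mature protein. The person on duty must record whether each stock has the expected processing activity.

Any cleavage seen here happened in living seedlings. Malate dehydrogenase gives false positives in test-tube digests, where general proteases cut it correctly, but its maturation in plants requires DEG15. Score the blot normally.

1. Run wild type and a verified knockout alongside the stocks, because they mark the mature and precursor positions.
2. Check the loading, so that a faint band is not overlooked.
3. Record mature protein as functional processing and precursor alone as loss of processing, since this shift reliably reports DEG15 activity in the plant.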